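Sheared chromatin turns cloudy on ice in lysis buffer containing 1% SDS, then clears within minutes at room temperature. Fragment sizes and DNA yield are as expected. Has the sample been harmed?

No, the sample is fine. SDS comes out of solution in the cold, and at 1% it commonly turns cloudy on ice and redissolves on warming. Rapid clearing, with normal fragment sizes and yield, is just what you'd expect, and it doesn't damage crosslinked chromatin.

The only practical risk is spinning or dividing the sample while it is cloudy, because you can lose some chromatin with the precipitate or end up with uneven amounts of SDS between tubes. To carry on:

1. Let the tube stand at room temperature until it just clears, then mix gently. There is no need to heat it.

2. Do the clarifying spin at about 15 to 20 °C, typically for 10 minutes at 16,000 g, so that you pellet only debris.

3. Take your input from the clear supernatant, then dilute the rest tenfold in ChIP dilution buffer with protease inhibitors. At 0.1% SDS, with Triton present, it should stay clear during the IP at 4 °C.

Frozen aliquots will probably look cloudy as they thaw too, and can be handled in the same way.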